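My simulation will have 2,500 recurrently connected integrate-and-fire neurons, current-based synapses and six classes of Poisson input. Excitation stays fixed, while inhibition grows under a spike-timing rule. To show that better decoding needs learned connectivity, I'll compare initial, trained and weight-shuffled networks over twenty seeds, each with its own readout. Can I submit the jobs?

Best answer: Your argument rests on a single disruption having a single effect. Where functions share machinery, disrupting one often harms another, and the first looks more necessary than it is. Biochemists meet this when trimming a protein's tail weakens its grip on a partner and also hinders the phosphorylation needed for binding, so cell assays exaggerate the lost affinity.

Your inhibitory weights both carry structure and restrain each neuron. Shuffled, they probably let firing become unstable, and you would count that as evidence for structure.

So a shuffled network's collapse won't prove your claim. Add a fourth, never-trained network with the trained excitation/inhibition balance, which may decode almost as well. With current synapses, g is mean inhibitory charge per spike divided by mean excitatory charge. Draw fresh weights from the initial distribution, multiply inhibitory ones by g_trained/g_initial, and keep plasticity off. Compare rates, interval variability and correlations, sweeping g if they disagree. Then retrain the readout and report (trained − matched)/(trained − initial) from held-out accuracies, with intervals across seeds.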